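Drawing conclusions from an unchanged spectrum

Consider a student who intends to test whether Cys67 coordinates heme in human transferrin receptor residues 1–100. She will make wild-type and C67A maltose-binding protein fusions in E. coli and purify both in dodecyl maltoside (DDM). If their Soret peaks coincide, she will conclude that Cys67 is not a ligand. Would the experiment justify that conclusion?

It would not. Wild type purified in DDM can already lack most of the two-thiolate signal. In Triton X-100 it shows a split Soret band, which C67A replaces with a peak near 385 nm.

She should first purify one wild-type membrane batch two ways, in Triton (1% for solubilization, then 0.1%) and DDM (2%, then 0.2%), and compare spectra free of imidazole. Neither necessarily represents the native membrane. Agreement permits either recipe. If only one reproducibly yields the split, she should test the mutant beside wild type under that complete recipe.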